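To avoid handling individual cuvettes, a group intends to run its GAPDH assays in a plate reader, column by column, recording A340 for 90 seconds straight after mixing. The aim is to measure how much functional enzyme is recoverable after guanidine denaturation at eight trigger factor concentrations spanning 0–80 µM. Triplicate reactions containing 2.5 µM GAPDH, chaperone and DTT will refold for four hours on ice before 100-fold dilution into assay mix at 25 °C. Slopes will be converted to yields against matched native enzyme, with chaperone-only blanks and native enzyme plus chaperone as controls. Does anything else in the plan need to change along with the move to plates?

A short initial-rate assay works for native GAPDH because the amount of active enzyme is fixed before mixing. It measures refolding yield only if reactivation has likewise finished. Here the samples remain on ice until dilution, and cold slows the folding and assembly needed to form active tetramers. Trigger factor also binds folding intermediates, and at tens of micromolar it can hold much of the 2.5 µM GAPDH in an inactive but recoverable state.

Dilution changes both conditions at once. The temperature rises to 25 °C and the highest chaperone concentration falls from 80 to 0.8 µM, favouring release. Released subunits must then fold and assemble at only 25 nM, which is unlikely to finish in 90 seconds. The immediate slope therefore risks missing recoverable enzyme, especially at high trigger factor, making protection look like inhibition. Recovery over tens of minutes could leave such a short trace looking straight.

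Neither control would expose this. Chaperone-only blanks cover contaminating activity, and native enzyme plus chaperone covers interference with catalysis, but neither contains folding intermediates. The plate format is less troubling, since path length cancels against native enzyme at equal volume and reading by column keeps the delay short.

Simply recording for longer would confound reactivation with substrate depletion and product accumulation. Warming the undiluted reactions would leave the chaperone concentrated enough to keep holding its substrate. The recovery period therefore belongs after dilution and before catalysis starts.

The plan should change so that samples are diluted into assay mix containing DTT but lacking glyceraldehyde 3-phosphate, held covered at 25 °C, and then started with substrate for the 90-second read. Native standards should receive the same hold to account for activity lost at low concentration. Set its length once, using separate wells from the 0 and 80 µM reactions started at 0, 30, 60, 120 and 180 minutes. Adopt the earliest time at which both yields have levelled off, extending it if either is still rising and keeping the immediate read if neither rises.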